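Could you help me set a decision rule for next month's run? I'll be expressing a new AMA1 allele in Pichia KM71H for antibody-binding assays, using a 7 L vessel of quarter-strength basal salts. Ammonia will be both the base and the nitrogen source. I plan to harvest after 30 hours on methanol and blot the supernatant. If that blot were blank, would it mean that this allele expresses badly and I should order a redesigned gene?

No, a blank would not justify a new gene. In this kind of culture, AMA1 can be secreted and then suddenly degraded until none is left, which looks identical at 30 hours.

Treat the run as a pilot. Collect supernatant every three hours during induction for a reducing gel and an ammonium assay. A band that appears and later vanishes means the gene works and the protein is being destroyed. If ammonium runs out first, that supports nitrogen shortage. If it stays ample, look elsewhere.

Should the band vanish, set up parallel cultures starting with 5 g/L ammonium chloride, 5.5 g/L sodium chloride, or no addition. Provided the last loses product again, rescue by ammonium chloride only implicates ammonium, rescue by both suggests a salt effect, and no rescue suggests another cause.

AMA1 does survive, about half of it clipped, in a one-fifth-salts process with this supplement, reduced copper and cobalt and a short induction. The supplement's role is likely but unconfirmed. Hold the gene order until you have the time course.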